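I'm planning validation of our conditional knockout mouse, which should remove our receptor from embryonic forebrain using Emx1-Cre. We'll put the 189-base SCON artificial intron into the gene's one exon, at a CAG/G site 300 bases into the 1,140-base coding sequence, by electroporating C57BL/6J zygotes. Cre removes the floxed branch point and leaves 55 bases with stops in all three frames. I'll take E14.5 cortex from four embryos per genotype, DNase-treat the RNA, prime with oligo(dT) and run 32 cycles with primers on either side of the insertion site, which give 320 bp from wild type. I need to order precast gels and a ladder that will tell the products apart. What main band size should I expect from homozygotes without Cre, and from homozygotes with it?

Without Cre, the intron should splice out and restore the 320 bp product, while an unspliced transcript would give 509 bp. With Cre, retaining the 55 bases would give 375 bp. I need to check whether those outcomes hold in a gene that normally has no introns, since this kind of allele is usually pictured within a multi-exon gene.

Would the intact cassette splice here? It brings its own donor, branch point and acceptor, and CAG/G supplies a favourable junction. In a multi-exon gene I might worry about splitting an exon into pieces that get skipped, but here the pieces become the first and last exons, with no neighbouring exons to skip to. I see no good reason to predict 509 bp as the main band.

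Could the remnant still splice after Cre? It has lost its branch point, and 55 bases is shorter than almost all mouse introns, so I expect retention.

Would that transcript survive to be amplified? Premature stops usually trigger strong nonsense-mediated decay when an exon junction lies downstream. This gene has none, so I expect the message to persist and be copied from oligo(dT). The stops would still truncate the receptor after roughly 100 of its 380 codons, so a strong band would be compatible with a successful knockout.

The dissected cortex will also contain cells outside the Emx1 lineage, including interneurons, vessels and any attached meninges. If they express the receptor, they will contribute some 320 bp product, which would not by itself mean Cre had failed. Recombined genomic DNA would give the same 375 bp as the mutant message, so I would include a no-RT control even after DNase.

I am fairly confident of a main band at 320 bp in homozygotes without Cre and 375 bp in homozygotes with Cre, possibly with a weaker 320 bp band beneath it. I would order 2% agarose gels and a 50 bp ladder, which will comfortably resolve that difference.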